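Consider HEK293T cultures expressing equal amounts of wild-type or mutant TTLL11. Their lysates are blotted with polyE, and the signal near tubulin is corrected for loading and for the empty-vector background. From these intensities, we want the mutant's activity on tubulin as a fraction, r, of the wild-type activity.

A hasty ratio overstates a binding mutant's activity. Wild-type signal comprises tubulin, T, plus an unidentified TTLL11 substrate, M, between α and β. If M stays constant, the ratio is (rT + M)/(T + M) = f + (1 − f)r, where f = M/(T + M). Background subtraction leaves M because TTLL11 produces it. Excluding M gives rT/T = r. Therefore, resolve the bands, locate β with its own antibody and measure only there. Evidence that M persists is qualitative, so check it with binding-defective I594W.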